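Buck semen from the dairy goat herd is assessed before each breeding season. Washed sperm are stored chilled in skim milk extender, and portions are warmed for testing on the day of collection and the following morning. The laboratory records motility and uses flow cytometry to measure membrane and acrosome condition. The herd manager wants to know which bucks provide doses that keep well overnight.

Use routine live staining for these doses.

1. Read the medium on the sample sheet. In capacitating formulations containing bicarbonate, calcium and albumin, actively swimming sperm form aggregates that are excluded from analysis, so viability reads falsely low. Such material calls for a fixable dye, fixation and disaggregation. These doses are held in skim milk, without a capacitating incubation, so continue with unfixed cells.
2. Warm every portion for the same length of time and measure total motility. Chilled sperm move sluggishly, and uneven warming would distort the comparison between days.
3. Bring a second portion to roughly one million sperm/mL in isotonic buffer. Dilution reduces milk background and the chance of two cells crossing the laser together.
4. Apply the laboratory's titrated amounts of propidium iodide and FITC-PSA, and incubate for about ten minutes away from light. The first enters cells with broken membranes, while the second binds acrosomal contents once they become accessible.
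5. Set up the instrument with unstained, singly stained and deliberately killed sperm, plus an extender blank. These establish spectral overlap, positive boundaries and the position of particles that could be mistaken for unstained cells.
6. Acquire about 10,000 single sperm without delay. The cells are still alive and will go on changing if they stand. Ordinary doublet exclusion is appropriate because the singles in a dispersed suspension represent the dose.
7. Calculate the percentages that exclude propidium iodide, that bind PSA, and that take up neither stain. They describe, respectively, intact membranes, reacted or damaged acrosomes, and sperm with both structures preserved.
8. Subtract each morning value from its collection-day value, and report both readings and the change with motility. Pairing separates poor storage tolerance from poor starting quality, while motility shows whether the surviving sperm can still swim.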